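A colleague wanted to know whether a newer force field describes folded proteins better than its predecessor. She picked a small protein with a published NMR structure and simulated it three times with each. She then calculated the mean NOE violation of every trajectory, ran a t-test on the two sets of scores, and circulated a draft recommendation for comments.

Adding proteins is the change this recommendation needs most. Her test measures scatter among runs, yet variation among proteins can exceed the effect of the force field. Her scoring also needs repair, because an NOE describes an ensemble that no single run has to match. The revision should proceed as follows.

1. Run dozens of varied, ligand-free monomers at least three times each, matching conditions and analysis windows. Record which force field refined each reference, as it may have an advantage.

2. Merge equal-length replicates for every restraint using R = [mean(r^−p)]^(−1/p), with r being each run's distance averaged the same way. Take p = 3 for windows up to about the tumbling time and p = 6 for far longer ones.

3. Add up max(0, R − upper bound) and divide by the full restraint count, correcting for pseudoatoms only once. Her original scores remain useful for spotting unstable runs.

4. Examine the worst violations. Several on one residue may signal a misassignment capable of swaying the verdict. Make any justified change for both force fields, and show results before and after.

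5. Measure departures from experiment in J-couplings, backbone and native hydrogen bonds, polar and nonpolar surface area, radius of gyration, secondary structure and size-normalized RMSD. Structural values stay per run.

6. Fit mixed-effects models with a fixed force-field term and random terms for protein and replicate within protein, dropping the latter for merged scores. Power-transform metrics with non-Gaussian residuals. Compare maximum-likelihood fits with and without force field by likelihood ratio, and control the false discovery rate in the pairwise comparisons.

7. Refit without each protein and each replicate in turn. State effect sizes and any disagreement among metrics.

If she cannot add proteins, she should complete steps 2–5, check the effect of dropping each run, and claim only which ensemble better fits this protein's restraints.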